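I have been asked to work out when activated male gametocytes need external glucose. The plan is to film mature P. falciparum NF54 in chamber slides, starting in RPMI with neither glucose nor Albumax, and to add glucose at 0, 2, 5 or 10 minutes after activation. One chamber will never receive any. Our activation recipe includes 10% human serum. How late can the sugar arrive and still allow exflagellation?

My timings mean something only if the cells lack glucose until I add it. Serum holds about 5 mM, so our recipe would put roughly 500 µM in every chamber from the start. Exflagellation is half-maximal around 100 µM and saturates around 300 µM. Even the chamber that gets no addition would respond fully.

Leaving out the serum is tempting, but NF54 in Albumax-free medium then exflagellates unpredictably from one experiment to the next, with plenty of glucose present. Most likely the cells are missing some other serum ingredient, though a little protein may just cushion them during handling. I could easily mistake a bad run for glucose arriving too late.

At 0.1% serum I carry in only an estimated 5 µM. That level of serum gives a full response with added glucose and none without, so my steps are these.

1. I will add 10 µL of human serum to each 10 mL of glucose-free, Albumax-free RPMI.

2. I will wash the cells for the timed additions and the never-fed chamber three times in this medium, keeping it warm.

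3. I will prepare a positive control with 0.1% serum and 2 g/L glucose throughout, plus a reference from the same culture with glucose and 10% serum.

4. I will activate each sample at room temperature in its own wash medium with 100 µM xanthurenic acid.

5. At each scheduled time, I will bring glucose to 2 g/L while holding serum at 0.1%.

6. I will count exflagellation centres at 20 minutes and keep filming to catch delayed ones. Rounding won't count, since starved males round up before they stall.

I will interpret the timings once the positive control agrees with the reference and the never-fed chamber has no centres. Every timed chamber gets 0.1% serum from the first wash onward.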